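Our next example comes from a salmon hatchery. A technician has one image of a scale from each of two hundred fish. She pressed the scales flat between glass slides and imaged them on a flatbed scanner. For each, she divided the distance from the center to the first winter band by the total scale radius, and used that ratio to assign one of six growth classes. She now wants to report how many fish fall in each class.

A hurried verdict that single images make these classes unreliable would throw away good detail. That worry belongs to subjects free to tilt, such as a walrus tusk, which can look well presented yet appear shortened, making the animal seem younger. There you would compare many frames or merge classes. But remember how these scales were held: flat under glass, parallel to the scanner bed. Both distances already lie in the image plane, and another view would recover no missing length. She should keep her six classes and report the counts.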